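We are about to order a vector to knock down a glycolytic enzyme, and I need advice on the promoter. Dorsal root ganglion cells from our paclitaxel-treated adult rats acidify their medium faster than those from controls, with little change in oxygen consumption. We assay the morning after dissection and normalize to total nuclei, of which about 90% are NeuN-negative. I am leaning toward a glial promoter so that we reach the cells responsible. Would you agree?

Your cultures are only one night old, and at that stage the few, very large neurons can supply most of the acidification as well as the respiration. Choosing by cell number could send your vector to the wrong cells. Support for this is limited, and paclitaxel may activate glia, so test before ordering.

Plate treated and control preparations directly on plastic. Shortly afterward, wash half the wells several times to remove the poorly adherent neurons. Assay everything together next morning, and verify by NeuN and DAPI that the washed wells still hold abundant non-neuronal cells.

With background subtracted, calculate their share as (washed rate / unwashed rate) × (non-neuronal cells in unwashed wells / non-neuronal cells in washed wells). Do so for each group and readout, with and without stimulation. Also compare neuronal proportions, since extra neurons alone would raise the rate per nucleus.

If proportions match and the share cannot cover the increase, favor a neuronal promoter. A large share in treated wells keeps glia in contention. Bear in mind that satellite glia may leave with the neurons, and that glia may behave differently alone.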